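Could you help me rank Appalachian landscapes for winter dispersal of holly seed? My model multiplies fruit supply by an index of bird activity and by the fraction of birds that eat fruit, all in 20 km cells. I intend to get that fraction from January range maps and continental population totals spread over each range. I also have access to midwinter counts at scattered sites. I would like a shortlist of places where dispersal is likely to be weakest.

Your shortlist depends on the fruit-eater fraction, so settle that first. Spreading populations over ranges usually reproduces winter community traits less well than counting each species once, even when the target is a share of individuals.

1. Build a baseline in which each cell's fraction is its fruit-eating species divided by all its species. Build your population-based version alongside it.

2. Keep the ground counts out of both maps. Correct them for effort and, if you can, detection, without rounding. Calculate the observed share of individuals eating fruit, using the same species set as the maps.

3. Regress each mapped fraction on the observed one, and compare R² and slope. Expect modest fits. A low R² makes the input unreliable for ranking, while a slope far below one means real contrasts are compressed.

4. Use the baseline unless the weighted version is clearly better. Choosing this way is sensible but has no proven benefit, so run both and note which shortlisted cells change.

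If both layers fit poorly, count birds in the candidate landscapes before issuing a ranking.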